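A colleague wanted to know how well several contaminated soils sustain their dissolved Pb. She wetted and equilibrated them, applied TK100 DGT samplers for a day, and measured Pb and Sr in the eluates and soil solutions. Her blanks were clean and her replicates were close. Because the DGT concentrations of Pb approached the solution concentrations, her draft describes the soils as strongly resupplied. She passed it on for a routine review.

The conclusion needs a Chelex measurement before it can stand. Reading the ratio as resupply assumes that the sampler does nothing except take up metal. TK100 carries an acidic extractant that gives up protons in exchange for cations, and added acid can desorb Pb. The device may thus have liberated much of what it collected. Readings can be around three to ten times those from Chelex, enough to make a poorly resupplied soil look well supplied. Neither blanks nor replicates would show this.

I recommend the following revision.

First, deploy Chelex and TK100 in portions of each soil at the same moisture and temperature, for the same time, and measure solution Pb again.

Second, obtain the bound mass from M = ce(Vlayer + Veluate)/fe. Here ce is the eluate concentration, the volumes are those of the binding layer and eluate, and fe is the recovery for that resin and eluate fraction.

Third, compute cDGT = MΔg/(DAt) from the diffusion layer thickness Δg, diffusion coefficient D, window area A and deployment time t. Form R = cDGT/csolution.

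Fourth, wherever TK100 is clearly higher, draw the conclusion from Chelex. A ratio around 0.2 would mean limited resupply. A ratio above 1 points to mobilization once measurement error is excluded, but staying below 1 does not clear her results.

Fifth, if a soil cannot be rerun, present its value as an upper bound. She should not rescale it, because the excess differs among soils. It tends to be greatest with weak buffering, yet calcareous soils can also be affected.

Finally, acidification has not been confirmed at the soil interface. To test that explanation, she should compare pH at the sampler face with bulk pH and measure each soil's acid buffering.

She can keep her Sr measurements, since TK100 is the appropriate resin for that element.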